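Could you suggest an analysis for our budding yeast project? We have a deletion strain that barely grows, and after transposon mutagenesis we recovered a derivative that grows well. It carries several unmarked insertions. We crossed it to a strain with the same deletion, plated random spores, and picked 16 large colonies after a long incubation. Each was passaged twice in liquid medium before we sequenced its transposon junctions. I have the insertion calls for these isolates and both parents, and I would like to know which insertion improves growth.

Start with insertions present in at least 14 of your 16 isolates. Demanding all 16 could remove the right one. A very sick strain can often be rescued by mutations in many genes, and your plating and passaging favored any cell that acquired one. A healthy isolate may therefore truly lack the original suppressor, however deeply you sequence it.

1. Pick a provisional exception rate, e. Yours is unknown, so treat 0.05 as a guess. A perfect-match filter loses the causal insertion with probability 1 − (1 − e)^n, about 56% for n = 16.

2. Allow the smallest number of absences, k, for which the binomial probability of at most k exceptions exceeds 95%. Here k = 2 retains the cause about 96% of the time. An unlinked insertion inherited by half the spores passes only about 0.2% of the time. Set aside insertions shared by both parents.

3. Check where the isolates came from. If several could descend from one colony, their shared absence may be a single event. Rank candidates by concordance, keeping near misses even if something scores 16.

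4. Genotype more progeny, confirm absences by PCR, and update e.

5. Cross each healthy noncarrier to the original suppressed strain, using suitable mating types, and dissect tetrads. Score growth early. If sick spores regularly reappear, about a quarter for unlinked suppressors, the exception has a different suppressor and does not count against your candidate. If its suppressor maps to the original locus, it does count against it.

6. Separate linked candidates by scoring recombinants, since a neighboring insertion can travel with the cause.

7. Confirm the gene by making an independent disruption in a fresh copy of the deletion strain. Check several transformants, because these can acquire suppressors too.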